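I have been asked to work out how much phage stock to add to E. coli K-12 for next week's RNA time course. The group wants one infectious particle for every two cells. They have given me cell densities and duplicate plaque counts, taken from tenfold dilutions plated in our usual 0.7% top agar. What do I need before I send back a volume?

My volume depends on that titer, and 0.5–0.75% overlays can underestimate it severalfold, so I could be adding far too much phage. Dilute agarose is no easy fix, since it can give lower counts than equally dilute agar, with plaques half as wide or smaller. I'll replate in 0.3% ordinary agar. The evidence across phages is thin, so I'll run 0.2% and 0.5% alongside. If 0.2% gives no more plaques than 0.3%, the count has plateaued. Then my volume in milliliters is 0.5 times the cell number, divided by that titer in PFU/mL.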